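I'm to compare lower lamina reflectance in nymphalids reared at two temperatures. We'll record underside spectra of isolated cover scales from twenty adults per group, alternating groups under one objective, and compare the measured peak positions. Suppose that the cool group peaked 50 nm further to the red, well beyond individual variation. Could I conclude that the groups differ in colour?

That gap resembles a known discrepancy. Comparing observation with an idealised calculation can create a difference that belongs to the model. Lamina peaks can fall 40–80 nm redward of predictions from sections at index 1.56, as if 20–25 nm thicker, unexplained by tilt or coating. Labs' results are mixed, so such predictions need checking locally.

But that discrepancy requires a calculated spectrum on one side, and both of my sides are measured. No thickness or index enters the comparison. I could conclude that the cool group's laminae reflect at longer wavelengths, and I'd report the 50 nm as it stands, with a confidence interval across individuals.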